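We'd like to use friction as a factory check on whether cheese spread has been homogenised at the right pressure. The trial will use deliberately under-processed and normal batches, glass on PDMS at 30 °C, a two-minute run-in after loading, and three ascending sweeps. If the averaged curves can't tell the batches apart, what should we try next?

Best answer: Look at the order of events. You work the sample before recording anything, and a preparation that disrupts structure can erase the very difference being sought.

Homogenisation sets droplet size, while sliding probably merges droplets into a persistent, low-friction fat film. Both batches might reach much the same state during your run-in, and you'd abandon a usable test. That's a suspicion for pressure differences, so test it.

Drop the run-in with sample present. Give several fresh aliquots per batch the same rest, then three sweeps, and use the mean first sweep as each batch's Stribeck curve. Compare the low-speed peaks. Keep separate means for sweeps two and three, and calculate the fractional fall in the peak as a measure of shear stability. If breakdown is hiding a difference, the batches should separate on the first sweep and draw together afterwards.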